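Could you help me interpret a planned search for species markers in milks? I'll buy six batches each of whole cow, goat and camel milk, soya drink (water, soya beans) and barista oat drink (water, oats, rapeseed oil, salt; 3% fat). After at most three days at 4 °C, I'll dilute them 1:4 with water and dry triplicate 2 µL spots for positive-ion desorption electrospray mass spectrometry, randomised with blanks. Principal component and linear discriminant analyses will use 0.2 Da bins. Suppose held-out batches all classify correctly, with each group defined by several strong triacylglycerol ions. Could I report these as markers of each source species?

A triacylglycerol molecule in these drinks has a fairly quiet journey. It sits inside a fat droplet through heat treatment and refrigeration, is diluted with water, and dries on the slide. Heating and homogenisation alter proteins and droplet surfaces, but leave the bulk triacylglycerols largely intact. Three cold days and brief drying should cause little lipolysis or oxidation in heat-treated products. Processing, feed and supplier may shift relative intensities, but would have to rival the large differences between these fats to create the groups. That is unlikely, particularly if the batches span several producers.

The more important question is where the molecule began. In the three animal milks it came from the named animal, and in the soya drink it came from the bean. In the barista drink it most probably came from rapeseed. As a rough estimate, a drink containing 10% oats, at 5–8% lipid, receives at most 0.5–0.8% fat from the grain. With 3% total fat, about three quarters or more is therefore added oil. The strong ions will probably be oleic-rich rapeseed species such as 54:3 and 54:4, near m/z 907.8 and 905.8 as sodium adducts. Oats contain these too, so identifying the molecules would not establish their origin. Held-out batches would classify perfectly because they all contain the same added oil, and an unrelated drink made with rapeseed oil could well be classified as oat.

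The ions therefore cannot all be reported as species markers. The cow, goat, camel and soya ions are reasonable candidates among the products tested, once accurate mass and fragmentation confirm what the 0.2 Da bins contain. The oat group's ions should be reported as markers of an oat drink formulated with rapeseed oil, probably arising mainly from the oil. To find true oat markers, run an oil-free oat drink, rapeseed oil alone and a non-oat drink containing that oil, and retain only ions that follow the oats.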